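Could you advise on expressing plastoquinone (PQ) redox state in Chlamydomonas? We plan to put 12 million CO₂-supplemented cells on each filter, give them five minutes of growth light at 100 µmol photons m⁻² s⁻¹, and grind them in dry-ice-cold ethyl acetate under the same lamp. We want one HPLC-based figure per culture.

Reoxidation during a dark harvest is the usual fear, but quenching cold under the lamp takes care of that.

Think instead about the five minutes, since the customary scale takes its maximum from a 30-second treatment. A short reference registers only material that responds quickly. If a reserve slowly joins in, a longer treatment can pass the supposed maximum.

Here the reserve is stored PQ, which probably exchanges with the photoactive pool. Saturating light reduces about half of total PQ in 30 seconds, whereas your treatment can reduce about two-thirds. Read literally, the scale would have you reducing more photoactive PQ than exists.

So the reference is no ceiling, even if the inhibitor DBMIB confirms it. Split each extract, reduce one aliquot with 5 mM NaBH₄, and divide the untreated plastoquinol signal by the treated one. Report this fraction, F, first, with your far-red and saturating-light references and the light's spectrum, intensity and duration. Then give 100 × (F − F_ox)/(F_red − F_ox) as an index, keeping any values above 100%.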